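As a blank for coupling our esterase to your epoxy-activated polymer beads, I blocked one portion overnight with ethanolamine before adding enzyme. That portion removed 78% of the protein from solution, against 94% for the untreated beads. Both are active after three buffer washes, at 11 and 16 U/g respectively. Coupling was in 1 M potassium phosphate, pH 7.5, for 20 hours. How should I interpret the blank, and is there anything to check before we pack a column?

The blank shows that your esterase adsorbs well without needing epoxide groups, which is expected in 1 M phosphate. High salt drives hydrophobic binding first, and covalent attachment follows more slowly. It does not mean that only the 16 point difference is covalent, but neither does it establish how much is, since buffer washes can leave adsorbed esterase in place. Incomplete blocking may also contribute.

Before packing, shake a sample of each in 10 mM phosphate for an hour, then in 0.5% Triton X-100, and finally rinse. Assay the beads and washes, with a free enzyme control for detergent effects. If the blank loses most of its activity while the untreated beads keep theirs, you have good evidence of covalent attachment. If both hold on, boil samples in SDS and run the extracts on a gel. If both shed enzyme, couple for another 24 to 48 hours on a fresh portion, at pH 8.5 if tolerated.

Then cap the working batch with 1 to 3 M glycine, pH 8.5, overnight, wash it and recheck the activity. Pack it as a slurry and run your real feed, especially if it contains cosolvent. Stand an effluent sample for an hour beside a feed control. If conversion does not continue, leaching is negligible and you can proceed.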